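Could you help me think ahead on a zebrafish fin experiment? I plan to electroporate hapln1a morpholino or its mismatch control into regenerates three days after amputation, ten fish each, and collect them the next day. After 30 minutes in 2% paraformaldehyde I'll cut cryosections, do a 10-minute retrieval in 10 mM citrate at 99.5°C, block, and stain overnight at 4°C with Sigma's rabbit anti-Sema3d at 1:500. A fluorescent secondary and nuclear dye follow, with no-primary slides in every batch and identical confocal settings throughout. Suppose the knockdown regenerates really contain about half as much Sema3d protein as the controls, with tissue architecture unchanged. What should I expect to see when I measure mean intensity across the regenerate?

Sema3d is secreted, so the protein starts partly inside cells and partly on cell surfaces and matrix. Some unbound protein could escape during light fixation, sectioning and hot citrate retrieval. Equal fractional losses would preserve the ratio. Hapln1a knockdown could loosen the matrix and increase loss, exaggerating the decrease, but fixation precedes the harsh steps and should anchor much of the protein in such thin tissue.

The retained protein must then bind antibody. A looser matrix might expose more epitopes, but accessibility would have to double to erase the difference. That is unlikely in thin sections given the same retrieval.

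Finally, the measured light includes autofluorescence and nonspecific binding. No-primary slides capture autofluorescence and secondary binding, but miss off-target binding by the primary. If background contributes, for illustration, a quarter of the control intensity, a true halving reads as about 0.63. Background would have to dominate to hide it.

Provided the antibody recognises zebrafish Sema3d and pixels are unsaturated, knockdown regenerates should be clearly dimmer, with a broadly similar staining pattern. A rough expectation is 50 to 70% of control mean intensity, moving nearer to half after subtracting the no-primary signal. This supports reduced Sema3d, with the fold change treated as approximate.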